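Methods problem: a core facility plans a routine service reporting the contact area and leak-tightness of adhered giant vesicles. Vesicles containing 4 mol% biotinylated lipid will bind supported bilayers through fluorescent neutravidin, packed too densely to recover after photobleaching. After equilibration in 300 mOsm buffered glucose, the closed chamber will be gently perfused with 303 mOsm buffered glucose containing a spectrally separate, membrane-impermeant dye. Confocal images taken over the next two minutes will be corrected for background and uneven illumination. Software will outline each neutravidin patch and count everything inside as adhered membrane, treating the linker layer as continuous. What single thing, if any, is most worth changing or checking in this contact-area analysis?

Your outline would overestimate adhesion if membrane lifted inside the patch while its edge stayed pinned. An immobile linker layer can allow this during osmotic deflation, when expelled water collects in pockets between the membranes, so the size of your osmotic step matters.

Going from 300 to 303 mOsm removes about 1% of the vesicle's volume. For a radius of 10 µm, that is roughly 40 µm³, equivalent to a layer about 30 nm thick over its surface. A typical water permeability of 30 µm/s gives an initial flux below 2 nm/s and a relaxation time near 20 seconds. The response falls within your imaging window, but most water leaves through the free membrane directly into the bath. Water enters the contact gap osmotically only as extra solute reaches it, and diluting that solute by 1% removes the driving force. There is little scope for blisters covering an appreciable fraction of the contact.

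Deflation also frees about 0.7% of the membrane area, which could let the rim advance slightly, but the outline would change little for a well-spread vesicle. Gaps between linkers are another possible concern. At 4 mol%, there is about one biotin per 17 nm², enough to support close-packed neutravidin, consistent with your lack of photobleaching recovery. Spaces on that scale are far below optical resolution and properly count as part of the adhered region.

Dye might penetrate those spaces without any detachment. However, a gap of 5 to 10 nm fills only about 1% of a confocal section's depth, and the dye is spectrally separate, so it should not shift the neutravidin boundary. Background and illumination gradients are already corrected, and gentle flow is unlikely to peel so many bonds.

Under these conditions, treating the patch as continuous carries little risk of a meaningful area error. You can go ahead with the analysis as planned.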